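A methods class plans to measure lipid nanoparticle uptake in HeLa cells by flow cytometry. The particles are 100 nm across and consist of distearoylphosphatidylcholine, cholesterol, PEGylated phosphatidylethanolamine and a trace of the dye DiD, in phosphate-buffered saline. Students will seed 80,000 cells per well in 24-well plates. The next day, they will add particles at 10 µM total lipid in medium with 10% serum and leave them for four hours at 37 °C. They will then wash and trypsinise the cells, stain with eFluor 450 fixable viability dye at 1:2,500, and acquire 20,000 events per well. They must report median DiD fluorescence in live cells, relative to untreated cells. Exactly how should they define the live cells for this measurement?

My starting point is the usual gate, single cells with low eFluor 450 fluorescence, but I want to check that low staining still means an intact membrane once the cells contain these particles.

The dye reacts with free amines, so could the particles make healthy cells look dead? Phosphatidylethanolamine gives me pause, but in the PEGylated lipid its amine is already used to attach the PEG. Phosphatidylcholine has an unreactive quaternary ammonium, and cholesterol has no nitrogen. I see no appreciable source of extra staining.

Could DiD push the cells with the highest uptake out of the gate? It is excited by the red laser and emits near 670 nm, whereas eFluor 450 is excited by violet light and read near 450 nm, so spillover should be negligible. Nor do I expect the particles to make membranes leaky, since there is no cationic or ionisable lipid and the exposure is mild. Free 100 nm particles are far too small to be mistaken for HeLa cells.

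That leaves the staining itself. Residual serum would consume dye, which could matter at 1:2,500, and even intact cells stain dimly through their surface proteins. A boundary drawn on unstained cells could therefore exclude healthy ones.

I would use the standard definition. Students should exclude debris on forward versus side scatter, select singlets on forward scatter area versus height, and take the eFluor 450-low population as live. They should apply the same gates to every well, without gating on DiD, and divide the median DiD fluorescence of those cells by that of identically stained untreated cells.

My two precautions are to wash and stain in protein-free PBS, and to place the boundary in the gap between the dim and bright populations of a stained mixture of live and heat-killed cells. I am confident in this gate, and expect a large live majority in both treated and untreated wells.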